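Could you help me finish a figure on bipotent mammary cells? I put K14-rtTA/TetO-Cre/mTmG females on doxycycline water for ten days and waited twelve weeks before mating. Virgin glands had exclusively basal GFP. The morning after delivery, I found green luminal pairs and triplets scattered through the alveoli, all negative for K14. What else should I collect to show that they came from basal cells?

Collect triple-transgenic mothers that have never had doxycycline, also on the morning after delivery and at the same parity. Your driver can mark luminal cells by itself during pregnancy, which neither a long wait, clean virgins nor negative K14 staining excludes. The evidence is sparse, so measure this in your colony.

Score luminal clones per unit of epithelium in each mouse, then take the induced mean minus the never-induced mean. Only a surplus justifies pursuing basal origin, and it would still need confirmation. For now, your legend should describe the clones as probable driver leak.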